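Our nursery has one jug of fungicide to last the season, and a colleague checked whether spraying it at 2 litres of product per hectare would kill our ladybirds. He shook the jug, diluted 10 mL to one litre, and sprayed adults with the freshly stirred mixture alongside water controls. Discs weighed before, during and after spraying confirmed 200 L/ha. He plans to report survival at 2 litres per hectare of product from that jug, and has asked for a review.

Most people would multiply the dilution by the deposit, and here that is correct. A mixture of 10 mL/L applied at 200 L/ha delivers 2,000 mL of product per hectare, exactly the intended rate.

More work is needed when a result is expressed per gram of active ingredient. The calculation then relies on the labelled content, which may be wrong enough to distort the apparent toxicity, so the pack and sprays should be assayed. His question, however, concerns a volume of product, and the crop will be treated from the very jug he tested. The labelled content enters nowhere in his arithmetic. Whatever the jug's strength, the ladybirds received the material that the nursery will use.

He has also covered the things that could affect this rate, by mixing well, spraying promptly and checking the deposit throughout. He should go ahead and compare survival with the controls, give the difference with its uncertainty, and record the product name and lot. No chemical assay is needed for this decision.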